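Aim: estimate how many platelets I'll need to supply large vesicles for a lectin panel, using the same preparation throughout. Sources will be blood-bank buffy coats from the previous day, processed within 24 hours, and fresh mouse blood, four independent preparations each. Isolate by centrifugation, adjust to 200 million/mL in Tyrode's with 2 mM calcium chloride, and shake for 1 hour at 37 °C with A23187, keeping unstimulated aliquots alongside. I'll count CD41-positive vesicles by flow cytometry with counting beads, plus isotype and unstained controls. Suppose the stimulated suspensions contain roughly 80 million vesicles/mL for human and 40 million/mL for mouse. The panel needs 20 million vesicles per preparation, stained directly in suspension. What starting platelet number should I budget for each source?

Let's put the yields on the board first. From 200 million platelets we get 80 million human vesicles or 40 million mouse vesicles, which is 0.4 and 0.2 per platelet. We stain directly in suspension, so there is no pelleting or filtration loss to allow for after stimulation.

Now we should ask whether the overnight buffy coats undermine that. Storage can activate platelets and alter their shedding, so we couldn't attribute the twofold gap, or a lectin difference, purely to species. For budgeting, though, we measured the yield from the same kind of stored material that we will keep using. Any storage effect is already inside the 0.4. It would take a further halving of yield to exhaust a twofold reserve, which is unlikely to be routine with consistent handling inside 24 hours.

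We might also ask whether the CD41-positive events include platelets, since isotype and unstained controls wouldn't distinguish them. To use up the same reserve, half of our counted events would have to be misassigned. The unstimulated aliquots help us place the platelet population outside the gate, and nothing in these modest yields suggests an error that large. With the same preparation and vesicle definition throughout, we can use the concentrations as given.

So we divide 20 million by each yield and get 50 million human platelets, or 0.25 mL, and 100 million mouse platelets, or 0.5 mL, per stimulated preparation. Across four preparations, that is 200 million human and 400 million mouse platelets, counted after isolation. For a comfortable margin covering counting, dead volume and weaker preparations, we could stimulate roughly 100 million human and 200 million mouse platelets each time, with the unstimulated aliquots added on top.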